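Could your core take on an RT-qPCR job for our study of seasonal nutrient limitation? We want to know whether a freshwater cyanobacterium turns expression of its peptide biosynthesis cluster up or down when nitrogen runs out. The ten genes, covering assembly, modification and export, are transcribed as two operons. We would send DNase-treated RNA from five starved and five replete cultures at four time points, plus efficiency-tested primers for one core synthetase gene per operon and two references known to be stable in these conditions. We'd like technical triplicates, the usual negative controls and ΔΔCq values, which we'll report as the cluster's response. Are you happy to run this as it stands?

Is the replication adequate? I count forty samples and four assays in triplicate, or 480 wells before controls. That is routine. Five cultures per group should usually reveal a twofold change. Could starvation distort the normalization? It lowers ribosomal content, but your references are known to be stable. DNase treatment and controls without reverse transcriptase cover genomic carryover.

So what does each amplicon represent? Ten genes in two operons, with synthetases, tailoring and export, sounds like the microcystin cluster. That spans about 55 kilobases, and the longer operon approaches 40. You would be sampling roughly a hundred bases of it.

Would that whole stretch rise and fall together? At a few tens of nucleotides per second, a polymerase needs around twenty minutes to cross it. Bacterial messages commonly decay within several minutes. So I expect the front to be disappearing before the back is made. Each region's abundance then depends on local decay, early termination and any internal promoters. Starvation can alter all three. It also slows translation, which can leave long messages less protected.

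Could that change the answer, or just its size? Suppose initiation doubles, but the fraction of polymerases reaching the far end drops fourfold. An early synthetase gene goes up twofold while a late gene halves. Those figures are illustrative, but they are not extreme. Your two assays could agree perfectly while export or modification transcripts move the other way. More replicates would not expose that.

I am confident the design will measure the two synthetase transcripts. I can't say the other genes will diverge, but the risk is too real to call this the cluster's response. I would take the job with one change. Please add tested primers for the export and tailoring genes, including one near the far end of the longer operon. We would report ΔΔCq per gene, and give the cluster a single direction only where they agree.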